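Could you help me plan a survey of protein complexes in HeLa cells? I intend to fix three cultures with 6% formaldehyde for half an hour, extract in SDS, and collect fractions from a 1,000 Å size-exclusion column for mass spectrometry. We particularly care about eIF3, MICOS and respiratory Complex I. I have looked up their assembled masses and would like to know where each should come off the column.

Expect eIF3 and MICOS early, but look for most Complex I proteins late, at their individual masses. Assembled mass is a guide only when enough crosslinks form to withstand SDS. Complexes in or facing the mitochondrial matrix can miss that threshold despite heavy fixation, so verify each compartment separately.

1. Titrate formaldehyde by immunoblot until tubulin is mostly larger than dimers while GAPDH is mostly no larger than tetramers. Most importantly, blot for MICOS, Complex I and a small mitoribosomal protein too, since cytosolic markers cannot speak for them.
2. Extract in 4% SDS at 37 °C or below. Run samples and standards in 0.2% SDS, and reverse crosslinks at 95 °C only after collecting fractions.
3. For each complex, calculate the median pairwise Pearson correlation of its profiles and each subunit's ratio of apparent to monomer mass. Ratios near one suggest dissociation, however good the correlation.
4. Run a native extract alongside, and use it for complexes that hold together only there.

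The Complex I forecast rests on limited evidence, and that last run will test it in your cells.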